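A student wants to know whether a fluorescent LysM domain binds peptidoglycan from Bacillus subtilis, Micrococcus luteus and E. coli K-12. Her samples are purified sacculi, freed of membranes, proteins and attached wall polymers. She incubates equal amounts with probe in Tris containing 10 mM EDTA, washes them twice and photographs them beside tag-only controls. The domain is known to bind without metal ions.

**1. How do these images arise, and when could the buffer make them misleading?**

Probe that holds on to a ligand survives washing and outlines the sample. With whole cells, EDTA can release lipopolysaccharide or disrupt an S-layer, taking surface ligands away. A survey of native surfaces therefore needs untreated cells of every species, including expected negatives.

**2. Does she need an EDTA-free comparison before interpreting her images?**

She does not. Purified sacculi have no outer membrane or S-layer left to lose, and peptidoglycan is a covalent network that EDTA does not dissolve. Her probe also needs no metal that the chelator could remove.

**3. How should she score and report the samples?**

She should confirm that each field contains sacculi, then compare probe and tag-only images at equal exposure. Outlines brighter than the control indicate binding. A preparation no brighter than its control shows no detectable binding, provided the probe labels a known substrate. She can report these as results for isolated peptidoglycan, which is what she set out to test.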